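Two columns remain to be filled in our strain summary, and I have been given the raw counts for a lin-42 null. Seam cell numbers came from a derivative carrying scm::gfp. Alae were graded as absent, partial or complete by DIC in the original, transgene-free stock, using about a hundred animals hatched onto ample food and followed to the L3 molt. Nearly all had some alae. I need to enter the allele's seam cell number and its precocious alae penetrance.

Multicopy scm::gfp can mask precocious alae when the lin-42 nulls being scored carry it. Here the alae came from the transgene-free stock, so that cannot have affected the penetrance. The marked derivative supplied only cell counts, which the reporter is not known to distort.

I can fill in both columns as usual. I will divide the animals with partial or complete alae by the total scored, give the complete fraction separately, and attach binomial confidence intervals. Seam cells per side go in the other column, with the source strain noted for each measurement.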